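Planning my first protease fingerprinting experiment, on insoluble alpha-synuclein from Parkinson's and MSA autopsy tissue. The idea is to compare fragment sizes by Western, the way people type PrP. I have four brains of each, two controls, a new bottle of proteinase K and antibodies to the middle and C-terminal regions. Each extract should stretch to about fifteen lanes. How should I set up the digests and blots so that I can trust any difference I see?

I'd run a small proteinase K titration, then compare all the brains at three doses with matched alpha-synuclein input. A pattern that persists across doses is much stronger evidence than a difference at one.

1. Prepare sarkosyl-insoluble pellets identically from regions with confirmed heavy pathology. Wash, resuspend by sonication in Tris-buffered saline without protease inhibitors, and freeze in aliquots. Aliquot the enzyme too.

2. Use one lane per extract to measure undigested alpha-synuclein. Match inputs on that, and equalise total protein with control extract if you can spare it, since all protein competes for the enzyme. Match controls by total protein.

3. Pilot your richest Parkinson's and MSA extracts at 0.1, 1, 10 and 100 µg/ml for 30 minutes at 37°C. Choose three doses around where the full-length band fades and fragments persist.

4. Digest every extract at those doses, plus zero. Stagger the starts, stop with 2 to 5 mM PMSF, and heat immediately in sample buffer at 95°C for ten minutes.

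5. Use 12% Bis-Tris gels in MES, or 16% Tricine gels for better separation of small fragments. Put both diseases on every gel with a low-range ladder.

6. Transfer to 0.2 µm PVDF and fix it in 0.4% paraformaldehyde for 30 minutes before blocking, because alpha-synuclein washes off easily.

7. Probe with the middle-region antibody, checking that its epitope lies within the protected core, roughly residues 35 to 95. The C-terminal signal should disappear early, so it mainly reports trimming. Two-colour detection saves lanes if the host species differ.

8. Repeat with fresh digests on another day, and score the patterns blind.

That uses nine lanes per extract, or thirteen for the pilot pair. Include recombinant monomer if available, which should digest completely.

Trust band positions and ratios that reproduce across brains, since overall intensity can simply reflect load. If the diseases look alike, try thermolysin or a guanidine stability series on fresh extract, as different folds can yield similarly sized fragments.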